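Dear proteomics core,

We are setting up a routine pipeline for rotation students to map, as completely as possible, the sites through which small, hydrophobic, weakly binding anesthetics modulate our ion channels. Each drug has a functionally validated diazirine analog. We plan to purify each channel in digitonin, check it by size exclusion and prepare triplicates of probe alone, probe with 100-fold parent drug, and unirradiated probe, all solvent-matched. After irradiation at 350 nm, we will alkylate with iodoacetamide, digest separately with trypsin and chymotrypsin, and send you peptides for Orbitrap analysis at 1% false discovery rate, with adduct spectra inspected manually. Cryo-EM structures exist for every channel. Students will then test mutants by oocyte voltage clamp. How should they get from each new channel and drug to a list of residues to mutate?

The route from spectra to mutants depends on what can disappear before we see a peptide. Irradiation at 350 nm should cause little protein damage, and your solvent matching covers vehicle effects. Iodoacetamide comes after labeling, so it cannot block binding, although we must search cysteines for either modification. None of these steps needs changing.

Two proteases limit peptide losses, and uncovered regions can be recorded as untested. But could students detect a real site and then discard it because the parent failed to protect it? Competition depends on each ligand's concentration relative to its affinity, and your drugs bind weakly. If 10 μM probe has a dissociation constant of 1 μM, then 1 mM parent with a constant of 200 μM reduces labeling by only about 30% at equilibrium. Two small ligands may also fit in one pocket. A real site could therefore look nonspecific despite the 100-fold excess, leaving a hole in a map meant to be complete.

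I would add a probe titration and use protection only for ranking. Students should list every reproducible, light-dependent adduct, then measure its peptide's labeled fraction at about 3, 10, 30 and 100 μM probe, adjusted to the active range. Protected sites that label at low concentrations and plateau come first. Unprotected sites with similar curves remain unresolved candidates, since some will be probe-specific, and advance when the structure or functional data support a pocket. Nonsaturating sites come last. Students should then define each pocket on the cryo-EM structure, allowing one or two helical turns from the adduct, mutate its lining, and measure both baseline gating and drug response.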